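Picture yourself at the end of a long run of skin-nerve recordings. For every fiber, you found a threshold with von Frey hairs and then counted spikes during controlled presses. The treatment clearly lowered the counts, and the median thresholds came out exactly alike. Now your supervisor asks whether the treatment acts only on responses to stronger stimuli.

Before answering, drive a feedback-controlled probe through a continuous force ramp, identical in both groups, and read the force at each fiber's first spike. Why bother? Each hair is roughly twice as strong as the last, so a threshold can climb by half and still get the same score. A ramp has no such gaps. Say threshold was spared only when the confidence interval for the ramp difference excludes any shift that matters. The evidence favoring ramps is indirect, so try both tools on the same fibers and see for yourselves.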